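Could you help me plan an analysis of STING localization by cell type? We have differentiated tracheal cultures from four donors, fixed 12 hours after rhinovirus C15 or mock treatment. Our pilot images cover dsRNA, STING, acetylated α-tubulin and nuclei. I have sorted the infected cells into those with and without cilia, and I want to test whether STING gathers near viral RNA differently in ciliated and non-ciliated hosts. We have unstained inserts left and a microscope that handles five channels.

Rebuild the two groups first. At 12 hours, infected ciliated cells can lose apical acetylated tubulin while retaining the lineage factor FOXJ1. Your "non-ciliated" group may therefore consist largely of damaged ciliated cells, and a STING difference could reflect damage. Sharper images cannot restore dispersed tubulin, and CDHR3 is no substitute because it declines too.

1. Stain the remaining inserts for STING, nuclei, dsRNA (J2, IgG2a, 1:1000) and FOXJ1 (2A5, IgG1, 1:200). The last two antibodies are both mouse, so use isotype-specific secondaries. Add directly conjugated anti-acetylated tubulin last.
2. Choose each donor's FOXJ1 threshold by comparing tufted and untufted mock cells.
3. Image the whole epithelial depth at steps of 1 µm or less. Trace each dsRNA signal to its own nucleus in orthogonal views. Most signals are perinuclear, but expect about a fifth to form peripheral rings with the nucleus pushed apically.
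4. Put every FOXJ1-positive cell in the ciliated group. Note separately whether its tubulin is apical, dispersed or absent.
5. Reserve "non-ciliated" for cells with neither FOXJ1 nor a tuft. Flag unmistakably tufted FOXJ1-negative cells and count them as ciliated. List untraceable cells apart.
6. Per donor, divide ciliated infected cells by all scorable infected cells. Repeat using tufts alone to see what your first sorting missed.
7. Compare STING between the corrected groups within donors, then between tubulin states within the ciliated group. If few non-ciliated infected cells remain, report that the comparison is unsupported.

The evidence covers one genotype and few donors, and other labs' findings are mixed, so test this in your material. Immature cells also express FOXJ1. Compare how often FOXJ1-positive cells lack tufts among infected cells, uninfected neighbors and mocks. An excess with infection, especially with dispersed tubulin, points to damage. Many tufted infected cells without FOXJ1 would cast doubt on its stability. Shed cells will be missing from every count.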